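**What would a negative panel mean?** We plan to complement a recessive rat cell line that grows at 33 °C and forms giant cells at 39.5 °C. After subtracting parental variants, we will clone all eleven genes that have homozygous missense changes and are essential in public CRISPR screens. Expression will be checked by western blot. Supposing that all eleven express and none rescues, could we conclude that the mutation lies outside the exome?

**Best answer.** You would be drawing a conclusion about all candidates from those that passed a preset rule. When the rule describes only the commonest kind of positive, the other kinds never get a hearing. People sorting gut bacteria for binding to a protein run into this: discarding species undetected before sorting also discards rare, real binders.

Your discard pile holds every truncation and every gene that cells can spare under screening conditions, usually 37 °C. Eleven failures say nothing about those, so you could go hunting for regulatory mutations with the causal stop codon already in your data.

A line can be temperature-sensitive because it completely lacks a protein that only hot cells need. Restore homozygous or hemizygous nonsense, frameshift and canonical splice variants, plus damaging missense changes regardless of essentiality. To shorten that list, stain DNA, tubulin and actin after a day at each temperature, and prioritize genes in or near the process that fails. Look for rescue by wild-type but not mutant cDNA, then blot the mutant at 33 °C to see whether the protein is already absent.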